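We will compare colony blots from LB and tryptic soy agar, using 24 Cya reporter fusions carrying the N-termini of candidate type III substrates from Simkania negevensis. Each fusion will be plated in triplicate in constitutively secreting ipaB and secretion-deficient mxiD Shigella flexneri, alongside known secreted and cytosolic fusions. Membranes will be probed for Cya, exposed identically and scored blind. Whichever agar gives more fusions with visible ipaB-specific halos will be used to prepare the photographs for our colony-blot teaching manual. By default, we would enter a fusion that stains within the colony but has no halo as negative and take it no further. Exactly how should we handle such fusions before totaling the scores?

Let's start with what makes a halo. Cya antigen has to leave the bacteria, spread beyond the colony and bind the membrane in sufficient quantity to be seen. Staining within the colony without a halo suggests that the fusion is made, but that too little gets out and stays detectable. We could be looking at a protein that is not a substrate. We could equally have a real Simkania substrate that lacks its chaperone, is poorly recognized by Shigella, or is degraded after export.

If we were cataloguing effectors, that ambiguity would matter, because a negative could discard a real one. But our totals only choose an agar for teaching photographs, and we are counting visible ipaB-specific halos. A fusion secreted too weakly to give a halo is no more use for that picture than one never secreted at all.

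Could these negatives distort the comparison? We have the same 24 fusions on both agars, so one that fails on both adds nothing to either total. If it gives a halo on only one, whether through better growth, expression or secretion, that is the practical difference we want to capture. A failed transfer or antibody step could also erase halos, but our known secreted fusion would expose that. In the other direction, lysis could produce misleading halos, and we have the cytosolic fusion and the mxiD strain to catch it. Triplicates, identical exposures and blind scoring cover the borderline calls.

We could fractionate cultures and blot the supernatants, but even finding secretion that way would not put a halo on the photograph, so no score would change.

We therefore run no appreciable risk of choosing the wrong agar by keeping the default. We enter each such fusion as negative for a halo on that agar, take it no further, and total the scores.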